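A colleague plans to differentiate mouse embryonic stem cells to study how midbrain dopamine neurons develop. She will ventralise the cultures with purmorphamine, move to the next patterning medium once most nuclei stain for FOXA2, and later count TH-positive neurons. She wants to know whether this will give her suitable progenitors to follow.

The plan needs an EN1 stain. In at least one human line, prolonging purmorphamine substantially increases EN1-positive cells without changing already high FOXA2, LMX1A or OTX2 percentages, so FOXA2 gives no cue to stop. Mouse cells develop faster and may respond differently. She should stain for all four and, if only EN1 is low, compare her usual withdrawal with 2 µM purmorphamine maintained throughout her own patterning window. If that repeatedly raises the EN1/LMX1A double-positive fraction while preserving FOXA2 and OTX2, she should switch to it.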